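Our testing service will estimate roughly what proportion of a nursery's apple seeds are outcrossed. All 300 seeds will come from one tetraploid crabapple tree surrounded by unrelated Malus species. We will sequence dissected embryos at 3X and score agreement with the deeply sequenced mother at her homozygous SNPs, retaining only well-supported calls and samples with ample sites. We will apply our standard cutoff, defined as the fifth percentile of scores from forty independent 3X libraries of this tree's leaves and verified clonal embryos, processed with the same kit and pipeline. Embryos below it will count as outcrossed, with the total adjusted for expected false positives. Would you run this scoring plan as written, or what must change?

At 3X we will miss many paternal alleles, so the comparison that matters is between the signal that survives and the scatter among clonal libraries. Our hardest likely case is an unreduced egg fertilized by haploid pollen, leaving one paternal copy in five. Three reads will include that allele about half the time, but will show it twice only about a tenth of the time. At a site with six reads, the chance of seeing it at least twice rises to a third.

That would be poor for individual genotypes, but we are summing over a genome. If we retain, say, 100,000 sites and an unrelated father contributes a different allele at just 5%, detecting a tenth gives 500 extra mismatches. An error background of one per thousand would give about 100, with counting noise near ten. Even several times that scatter leaves a wide gap, and our controls capture the real variation at the same depth and through the same filters.

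Could the biology blur the categories? Selfed and apomictic embryos both match the mother where she is homozygous, and both belong in the non-outcrossed count. Maternal sites wrongly called homozygous should be rare with deep sequencing and affect the controls too. A trace of seed coat would barely dilute a dissected embryo's paternal reads, while the clonal embryos among our controls cover tissue effects.

The cutoff rests on roughly the second lowest of forty scores, so its true false positive rate could differ from 5% by three or four points. That error applies only to the non-outcrossed seeds and is comparable to the sampling error of up to three points from 300 seeds, which suits a rough estimate.

We should run the plan as written. I am confident that it will separate outcrossed embryos well enough to give the approximate proportion for this tree's seeds.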